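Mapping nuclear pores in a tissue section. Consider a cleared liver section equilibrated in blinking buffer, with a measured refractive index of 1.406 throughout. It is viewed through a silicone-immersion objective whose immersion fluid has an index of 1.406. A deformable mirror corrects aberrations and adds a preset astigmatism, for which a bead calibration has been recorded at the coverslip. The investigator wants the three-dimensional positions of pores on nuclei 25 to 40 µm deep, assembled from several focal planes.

Before reusing a coverslip calibration at depth, compare the sample and immersion indices. When they differ, as with an oil objective and glycerol-mounted tissue, spherical aberration accumulates with depth. Its higher orders survive correction and make spots rounder, so the astigmatism must be increased, by an amount found through simulation, to hold the calibration curve constant.

The path error responsible is W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where d is depth, NA is numerical aperture, ρ is normalized pupil radius, and ns and ni are the sample and immersion indices. Here both indices are 1.406. The two terms cancel at every depth, so the ordinary procedure with a fixed preset is the right one.

1. Set the objective's correction collar for the coverslip thickness and working temperature, as for the calibration.
2. Load the bead curve of width difference, wx − wy, against z, and note the range over which it is monotonic.
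3. Focus on a nucleus and optimize the mirror on blinking molecules to remove any local aberrations.
4. Add the preset astigmatism, using the same amplitude for every nucleus.
5. Make the routine checks. Spots should elongate in perpendicular directions above and below focus, and a known stage step should give an equal shift in fitted z.
6. Record focal planes spaced closely enough that their usable ranges overlap.
7. Fit both widths of every spot and read z from the bead curve, rejecting fits outside its range.
8. Correct drift, add each plane's stage position and merge the planes. Matched indices require no rescaling for focal shift.

Pores recorded in two adjacent planes should coincide in the merged map. Background fluorescence may still reduce the number of molecules detected in the deeper nuclei, but that is no reason to change the astigmatism.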